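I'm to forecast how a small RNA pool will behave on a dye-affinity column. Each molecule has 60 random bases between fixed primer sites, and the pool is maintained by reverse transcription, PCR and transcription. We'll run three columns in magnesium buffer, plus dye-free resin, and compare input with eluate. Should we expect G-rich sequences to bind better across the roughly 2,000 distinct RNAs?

Sticking to the resin is the familiar trap, and the dye-free column covers that.

Less obviously, I'd be seeking a trend among items that have been duplicated with occasional mistakes. A founder's offspring inherit both its makeup and much of its behaviour, so one coincidence can look like hundreds of confirmations.

Our polymerases could have turned a single G-rich binder into a cloud of variants, present on all three columns. I'd then announce a composition rule on the strength of one fold. A G-poor binding family could reverse the slope. I'm extrapolating from peptide libraries, so I can forecast neither the sign nor the extent.

I'll first plot edit distances for all pairs, primer regions included, looking for a near-zero group apart from the main peak. Then I'll apply single linkage over a range of cutoffs and use one where the groups hold steady. Family goes into the regression as a random effect. I'll believe a G effect only if it also holds with one RNA per family, chosen for smallest standard error.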